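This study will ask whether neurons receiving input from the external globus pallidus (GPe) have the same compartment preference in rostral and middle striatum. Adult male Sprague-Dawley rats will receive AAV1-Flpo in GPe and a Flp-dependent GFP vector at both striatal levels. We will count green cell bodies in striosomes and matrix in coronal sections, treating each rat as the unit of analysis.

Before interpreting any counts, we will test whether our viral labeling follows GPe boutons or a conventional retrograde tracer. Boutons will be labeled anterogradely from GPe. Separate rats will receive 5% FluoroGold at the Flpo coordinates no fewer than four days before perfusion. Published outcomes differ between laboratories, so this pilot will use our own lot and titer and cover both levels.

**Rationale.** Assuming that AAV1 will simply trace the massive striatum-to-GPe projection gives the wrong prediction. In male rats at the titer below, labeling is almost entirely confined to matrix. GPe boutons are about five times denser in matrix, whereas FluoroGold labels the compartments equally. The favored interpretation is forward transsynaptic spread, but matrix-selective retrograde uptake would also pass our pilot.

**Procedure.** We will follow these steps, which have not been benchmarked against other protocols.

1. We will deliver AAV1-Flpo to GPe at 7 × 10^12 vg/mL.
2. We will inject the GFP vector seven days later and perfuse after a further three weeks.
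3. We will define striosomes by mu-opioid receptor staining and count equal areas of striosome and adjoining matrix at each level. Whole-section totals would favor matrix even under uniform labeling.
4. Control rats will receive no Flpo, and their GFP vector will be mixed with a constitutive red reporter in the same capsid. Green cells will indicate leak, and the red distribution will reveal regional bias.
5. We will verify key connections by optogenetic recording, which establishes input to a cell without identifying the virus's route.

**Scope.** We will not use these cells to ask whether recipients project back to GPe, because every retrogradely labeled cell would look like a closed loop. We will also exclude any level where the two reference maps coincide.

**Decision.** Where labeling follows boutons rather than FluoroGold and controls show neither leak nor bias, we will report densities of putative recipients. Wherever either criterion fails, we will map the input by a different technique.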